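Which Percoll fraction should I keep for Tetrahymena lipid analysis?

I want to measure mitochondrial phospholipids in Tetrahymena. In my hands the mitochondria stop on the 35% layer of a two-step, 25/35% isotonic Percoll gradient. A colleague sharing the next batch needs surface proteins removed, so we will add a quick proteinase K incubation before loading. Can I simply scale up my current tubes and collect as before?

Put a 50% layer underneath first. Although digestion removes very little material, it can make intact mitochondria sink through 35% Percoll, leaving you to analyze mostly foreign lipids at the old position. The suspected cause is that the enzyme cuts tethers to light membranes that were holding the mitochondria up.

Use 2 mL of 50%, 2 mL of 35% and 4 mL of 25%, all isotonic. Digest inhibitor-free mitochondria for 10 minutes at room temperature, at a dose that spares intermembrane-space proteins. Stop on ice with 0.5 mM PMSF and wash. Spin alongside an undigested aliquot in swinging buckets at about 42,000 g for an hour at 4 °C.

Check 35%/50% for your treated band and recover it with a needle through the side. Keep the upper interface too, until mitochondrial and contaminant markers tell you which to extract. Test integrity by protease protection, because a deeper band need not be broken.

This behavior is known from a single Acanthamoeba strain. Tetrahymena might move less or not at all, which your undigested tube will reveal.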